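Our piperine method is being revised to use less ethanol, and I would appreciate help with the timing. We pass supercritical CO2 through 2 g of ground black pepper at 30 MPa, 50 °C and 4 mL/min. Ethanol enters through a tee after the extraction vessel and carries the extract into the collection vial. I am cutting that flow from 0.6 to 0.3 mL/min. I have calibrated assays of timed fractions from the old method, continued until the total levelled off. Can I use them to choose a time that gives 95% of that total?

Yes, you can. Cutting ethanol makes an old curve unreliable when the ethanol passes through the plant bed as a modifier. The weaker fluid may then level off at a lower yield, or it may slowly catch up. Findings are mixed, so anyone making that change should check with a new curve. Your ethanol joins after the vessel. The pepper sees the same pure CO2 as before, and the existing plateau and rate still apply.

1. Add up the piperine in successive fractions and divide by the pepper mass to obtain cumulative yield, Y.
2. Convert each collection time to F = CO2 flow × time / pepper mass. For you, F rises by 2 mL/g each minute. Leave the ethanol out, since it never touches the bed.
3. Fit a single curve, Y = A × (1 − exp(−kF)), where A is the plateau and k is the rate constant. Inspect the residuals, particularly for the late fractions.
4. Solve for 95% of A. This gives F = −ln(0.05)/k, or about 3/k. With k in g/mL, your run time is about 1.5/k minutes. If the model follows the tail poorly, read the time directly from the measured curve.
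5. Round up to a convenient duration and run it in triplicate at the new ethanol flow. Make each collection up to a known volume, so that the smaller amount of ethanol does not masquerade as a higher yield.
6. Rinse the outlet line into a separate vial and assay the rinse. Appreciable piperine there means that the lower flow is letting extract deposit on its way to the vial. A short flush at the end of each run should recover it.

Adopt the calculated time once the collected mass agrees with the prediction within your normal repeatability.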